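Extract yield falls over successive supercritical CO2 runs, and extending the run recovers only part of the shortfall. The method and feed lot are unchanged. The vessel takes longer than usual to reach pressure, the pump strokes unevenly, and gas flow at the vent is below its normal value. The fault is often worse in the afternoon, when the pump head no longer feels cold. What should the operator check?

Check the pump head cooling first. A warm head lets liquid CO2 flash to vapour, so the pump cavitates and delivers less solvent.

1. Confirm that the chiller holds about 0 to 5 °C through the afternoon. Clean its condenser and give it clear airflow.
2. If the bath is cold but the head is warm, check coolant level and circulation, clear airlocks or kinks, and insulate the lines.
3. If stroking stays uneven with a cold head, weigh the cylinder to confirm that liquid remains, and keep it away from heat.
4. If the supply is good, clean the inlet filter and check valves, then inspect the seals.

Precool for 30 minutes before restarting, and confirm normal pressurisation time and vent flow on an afternoon run.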